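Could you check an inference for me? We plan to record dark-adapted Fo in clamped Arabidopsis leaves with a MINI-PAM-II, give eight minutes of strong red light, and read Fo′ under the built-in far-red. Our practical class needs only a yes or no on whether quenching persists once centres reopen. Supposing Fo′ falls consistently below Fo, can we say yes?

Chloroplast movement is the usual objection to a fall in fluorescence, but your red light avoids it.

More interesting is that one of your two readings is taken with an extra component running. If that component changes the instrument's response, the change gets credited to the sample. Here, built-in far-red can brighten the measuring light, inflating Fo′ relative to Fo and concealing some open-centre quenching.

To mislead you, though, it would have to be capable of producing the result you describe. It pushes Fo′ up, and you are supposing that Fo′ goes down. The effect may well be present, in which case the real drop is larger than the one you see. Since you aren't reporting its size, your answer is the same either way.

Run the class as planned, and take a consistent drop as a yes.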